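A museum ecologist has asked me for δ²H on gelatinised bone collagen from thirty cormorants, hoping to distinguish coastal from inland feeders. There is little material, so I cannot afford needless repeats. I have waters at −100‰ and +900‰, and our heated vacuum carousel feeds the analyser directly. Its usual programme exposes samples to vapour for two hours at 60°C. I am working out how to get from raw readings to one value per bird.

I need to remove the contribution of hydrogen that swaps with water, and the tempting shortcut is to enter a literature fraction of 20%. But the published 17–25% mainly describes offline preparation, possibly with re-adsorbed vapour counted in. Bone collagen treated online under our conditions exchanges only around 6%, with a spread of about 5–10%. Even half the old range sits above that typical value.

Across my 1000‰ water contrast, then, a bird's two readings should be about 60‰ apart. The shortcut would be costly: a bird truly at +60‰ would read about +50‰ after the light water, and correcting with 20% would give about +88‰.

First I weigh each bird twice into silver, at 0.3–0.4 mg per capsule. Both runs also get open keratin standards, sealed reference waters and caffeine, which has no exchangeable hydrogen. After at least 20 minutes of flushing at 200 mL/min, I pump down and run the two-hour, 60°C programme with one water per batch. Then I clear the vapour and analyse on chromium at 1100°C, keeping air out throughout.

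My spreadsheet needs three formulas per bird:

f = (δheavy aliquot − δlight aliquot) / [α(δheavy water − δlight water)]

δexchangeable = α(δwater + 1000) − 1000

δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f)

I will state that I set the fractionation factor α to 1, although 1.08 barely alters f.

If the standards are on target and repeat to around 2.5‰, a fraction of 5–6% is no reason to spend more collagen. Almost no exchange would send me to the vapour supply, while much more than 11% would suggest leftover water or contamination.

There is no agreed fraction for collagen, and the picture across laboratories is mixed. I will check ours with spare bone collagen before opening the museum vials.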